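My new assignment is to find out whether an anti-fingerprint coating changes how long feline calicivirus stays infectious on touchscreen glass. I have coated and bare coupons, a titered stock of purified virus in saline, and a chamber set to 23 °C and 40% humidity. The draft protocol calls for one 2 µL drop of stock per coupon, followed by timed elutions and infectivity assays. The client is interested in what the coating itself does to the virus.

That coating will make my drops bead. The same dose will sit on less glass, and denser deposits remain detectable longer, so the draft could make an inert coating look protective. I need equal infectious units per wetted square millimeter.

I will measure footprints from scaled photographs, then try holding the same inoculum over equal marked areas. If it retracts, I will use concentration = target density × footprint / volume. Supposing footprints of 12 and 2.5 mm², a target of 10⁴ units/mm² would take 1.2 × 10⁵ units on bare glass and 2.5 × 10⁴ on coated. Both must start several logs above detection, and I must report the unequal doses and drying times.

Each surface also gets a tenfold lower density. I will fit curves of log titer against log time, without time zero, and estimate crossings of one detection limit with confidence intervals. A gap at matched density would suggest a coating effect, though drying speed could contribute. As a check, I will see whether twice the dose over twice the area survives similarly on bare glass.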